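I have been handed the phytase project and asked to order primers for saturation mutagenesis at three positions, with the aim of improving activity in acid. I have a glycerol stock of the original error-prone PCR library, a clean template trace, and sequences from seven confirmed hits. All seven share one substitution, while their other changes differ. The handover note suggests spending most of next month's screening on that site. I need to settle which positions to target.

A library can inherit a dominant mutation from a tiny fraction of its template, so my clean trace does not give me starting frequencies. Seven different hits could all carry the same passenger, and I could waste a month on it.

Before ordering, I will plate the stock under plasmid selection alone and sequence four colonies picked blindly. If they carry the substitution too, I will favor sites where the other changes cluster. If they don't, I will read more before calling it enriched. Either way, I will test single mutants against a verified parent before committing.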